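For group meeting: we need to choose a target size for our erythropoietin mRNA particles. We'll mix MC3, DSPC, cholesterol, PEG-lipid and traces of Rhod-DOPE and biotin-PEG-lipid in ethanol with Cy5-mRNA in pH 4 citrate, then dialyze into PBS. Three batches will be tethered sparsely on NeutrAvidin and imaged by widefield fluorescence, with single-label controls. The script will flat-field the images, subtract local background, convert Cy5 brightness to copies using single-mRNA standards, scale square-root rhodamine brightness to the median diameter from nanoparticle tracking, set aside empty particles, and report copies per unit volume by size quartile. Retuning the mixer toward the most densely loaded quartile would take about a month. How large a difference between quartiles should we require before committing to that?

The threshold depends on how large a difference our analysis could produce from uniformly loaded particles. Taking diameter from square-root brightness makes sense for hollow, single-bilayer vesicles, where all the dye sits in a shell. MC3 particles have lipid-filled interiors. Rhod-DOPE may favor their surface, but we don't know that it stays there, and some could well partition inside with the mRNA.

If brightness follows volume, our calculated volume grows as true volume to the power 1.5. With identical loading density, particles half the diameter would then look about 2.8 times as densely loaded. Matching the tracking median fixes the center of the scale but leaves this exponent untouched, and all three batches would agree on the false trend.

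Setting aside empties pushes the same way. Small particles are more likely to be empty by chance, and those that remain must hold at least one whole transcript in a small volume. We could therefore spend a month moving toward a size that mostly makes empty particles.

Uneven illumination, background and bleed-through are already covered, and sparse tethering limits overlap. Energy transfer from rhodamine to Cy5 could make loaded particles look smaller, which single-label controls wouldn't reveal, though we can't judge its size from what we have. It is another reason to want evidence independent of rhodamine sizing.

No quartile difference from the current script should trigger retuning. We'll instead spend a few days separating the existing batches by size on a large-pore gel filtration column, sizing each fraction by nanoparticle tracking, and measuring encapsulated RNA by RiboGreen against total lipid by HPLC. That ratio includes the empties and needs no brightness exponent. If the same size range beats our unfractionated material by about 1.5-fold in all three batches, a judgment of what a month is worth, we'll retune. Otherwise the mixer stays as it is.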